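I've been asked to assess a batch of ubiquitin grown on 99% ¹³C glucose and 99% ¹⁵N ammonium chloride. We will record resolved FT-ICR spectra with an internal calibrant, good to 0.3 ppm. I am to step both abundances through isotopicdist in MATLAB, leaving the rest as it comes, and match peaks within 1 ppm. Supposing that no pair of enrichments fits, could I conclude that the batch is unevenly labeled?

Drift would be most people's first worry, but the internal calibrant takes care of that.

What bothers me is that I'd be judging a sample against a calculation that has been moved well outside its home range. A program can accept new inputs while keeping numerical shortcuts suited to the old ones. A failed fit then can't tell me whether the sample or the prediction is wrong.

My simulator is built for about 1% ¹³C, and I'd be giving it 99%. If its peaks move more than 1 ppm, they go unmatched and are assigned zero observed intensity. Even a perfectly uniform batch would score badly, and we might regrow it for nothing.

So I couldn't conclude that. With only the abundances altered, isotopicdist can misplace intact protein peaks by over 15 ppm near full labeling, far beyond our instrument's error. This rests on limited evidence, and the cause is only probably its natural-abundance window and reference.

I'll calculate centroids directly in emass. First I'll confirm, to well within 1 ppm, that 100% labeling adds 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass. Then I'll run the search at 1 ppm, refining to 0.1 percentage point. I'll suspect mixed labeling only if the measured envelope is broader than any of those simulations or has an excess low-mass tail.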